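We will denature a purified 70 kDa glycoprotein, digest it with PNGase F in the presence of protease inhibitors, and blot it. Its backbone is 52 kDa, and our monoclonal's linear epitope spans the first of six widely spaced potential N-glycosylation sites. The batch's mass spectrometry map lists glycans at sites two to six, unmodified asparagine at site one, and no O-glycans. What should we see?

Proteolysis is the common fear, but your inhibitors address that. I also checked whether the treatment rewrites what your antibody reads, because a probe suited to one form can miss another. The dye DiI, for example, stains ordinary membranes well but can fill fine membrane tubules poorly.

With an epitope spanning a glycosylation site, PNGase F can leave a blank lane, probably because it converts asparagine to aspartate as it releases the sugar. That reaction requires an attached glycan, however, and site one has none. Your epitope will come through unchanged, and the altered residues lie far away.

Run the blot as usual. Expect the band at 70 kDa to give way to a sharper, readily detected one near 52 kDa.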